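Serum starvation is supposed to clear away background so that receptor activation stands out. However, it can also reduce the cells' supply of their own growth factor, FGF2. That is probably why cells that normally activate their own receptor can seem inactive when starved.

Slicing a pancreas is supposed to make its normal secretion accessible. But until the slices have rested for about a day, glucose draws a weakened insulin response, probably owing to the stress of cutting. Each procedure diminishes the activity that it was intended to expose.

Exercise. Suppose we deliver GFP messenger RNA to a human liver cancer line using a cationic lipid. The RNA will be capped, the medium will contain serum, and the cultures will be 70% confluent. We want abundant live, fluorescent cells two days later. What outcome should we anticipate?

Solution. Output is again measured in the wake of handling, and cells reacting to an intrusion often produce less. Lipid loading takes the place of starvation or slicing, so fluorescent yield may understate what the cells can do, and good RNA could be blamed.

With plasmids, lipofection can destroy many cells through caspase-dependent apoptosis, and caspase inhibition can boost both viability and the expressing fraction. Benefit with RNA remains unproven. Because loading cannot be skipped or death undone by rest, test protection in advance. Add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and retain it for both days. Run triplicates against matched DMSO, include floating cells in the harvest, and keep the inhibitor if the number of live fluorescent cells increases.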